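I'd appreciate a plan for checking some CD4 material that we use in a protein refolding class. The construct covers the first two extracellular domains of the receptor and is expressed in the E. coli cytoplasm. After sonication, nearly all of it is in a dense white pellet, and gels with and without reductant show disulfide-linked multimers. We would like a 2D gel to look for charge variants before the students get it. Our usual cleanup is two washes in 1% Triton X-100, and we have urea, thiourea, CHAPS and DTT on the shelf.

Go ahead with your usual Triton washes. Resuspend the pellet thoroughly each time, and collect it at about 10,000 × g for 10 minutes. Follow with a low-salt rinse without detergent, then drain the tube.

Dissolve a small portion in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Avoid heating, because hot urea carbamylates proteins and would create charge variants of its own. Clarify, add ampholytes to 0.5% and focus.

The time to leave Triton out is when a misfolded, disulfide-linked protein is still anchored in membranes, as a full-length single-pass receptor can be in yeast. There, the detergent can make the aggregates grow too resistant for focusing buffer, probably by uncovering membrane-spanning segments that then cling to each other.

Your construct ends well before the transmembrane segment of CD4, and it forms ordinary bacterial inclusion bodies. The wash will do its normal job of removing host lipids and some membrane proteins, which should give you a cleaner gel.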